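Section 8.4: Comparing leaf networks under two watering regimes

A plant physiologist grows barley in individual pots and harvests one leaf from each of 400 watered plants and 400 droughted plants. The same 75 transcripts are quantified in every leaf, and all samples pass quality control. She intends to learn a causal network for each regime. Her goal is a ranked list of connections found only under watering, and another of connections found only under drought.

Begin by counting the observations in each group. When one dataset is much larger, it reveals weak shared edges that the other misses, and these masquerade as differences. Resampling must then depend on the direction of the comparison. Edges unique to the larger group are sought by bootstrapping both at full size, which preserves power. Edges unique to the smaller are sought by subsampling the larger to match the bootstrapped smaller one.

Here each regime supplies 400 plants. Neither has a detection advantage from its size, and there is nothing to match. The ordinary bootstrap comparison serves for both lists.

1. Simulate network pairs with 75 variables, 400 observations each, and plausible densities, effect sizes and distributions. Run the following steps on them first to choose an algorithm, such as PC or FGES.
2. Draw 400 watered plants with replacement and fit a graph. Repeat many times, and let fW be the fraction of graphs containing a given edge.
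3. Do likewise for the droughted plants, with identical settings, to obtain fD.
4. Rank watering-only edges by fW − fD and drought-only edges by fD − fW.
5. In the simulations, where the answers are known, compute AUROC and precision-recall area for each list, both for adjacencies and for oriented edges. Select a cutoff, for example the one maximizing F1.
6. Apply the chosen algorithm and cutoff to the barley data, and report each retained edge with its two frequencies.

Resampling is still worthwhile in a balanced design. A borderline edge can enter one fitted graph and miss the other by chance, whereas frequencies show how consistently it appears. Their difference is a heuristic score and should not be read as a probability. The procedure addresses whether an edge is present, and it does not establish changes in strength or exclude unmeasured common causes.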